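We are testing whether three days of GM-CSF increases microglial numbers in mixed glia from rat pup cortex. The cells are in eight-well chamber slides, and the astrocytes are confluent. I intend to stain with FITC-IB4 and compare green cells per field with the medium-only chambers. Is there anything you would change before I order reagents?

Order anti-Iba1 or anti-CD11b, stain every chamber, and count each nucleus inside an antibody-positive cell body in randomly chosen fields. Both markers reveal ramified microglia, which IB4 can leave buried in astrocyte background. Your medium-only chambers would probably lose the most cells, exaggerating any increase, and a lower threshold would admit background. Keep IB4 for a separate tally of round, bright cells. The evidence here is qualitative, so double-stain a control chamber, score the lectin first, and see what proportion of antibody-labeled cells it found.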